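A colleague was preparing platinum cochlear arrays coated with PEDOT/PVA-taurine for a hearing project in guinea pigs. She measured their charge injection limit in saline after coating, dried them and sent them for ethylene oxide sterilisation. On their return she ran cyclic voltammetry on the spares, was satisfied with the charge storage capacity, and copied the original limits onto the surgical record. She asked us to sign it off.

The record needs a new measurement first. Drying and ethylene oxide treatment are likely to lower this coating's injection limit even while storage capacity looks normal, so the copied values may overstate safe charge.

She should fully rehydrate the spares in buffered saline and apply charge-balanced biphasic pulses at her original phase width. Polarisation is the voltage at the end of the cathodic phase minus the immediate access voltage. She should find the current that brings it to −0.6 V against Ag/AgCl, multiply by phase width and divide by geometric area. These values, averaged within each array, belong on the record as the pre-implant baseline.

Dividing each array's new mean by its old one will show how much it retained. The evidence for the drop is limited, and no established correction factor can replace this check. Arrays that are only dried and rehydrated would help her separate the effects of drying and gas. Once the implants are in the cochlea, she must check polarisation again at the intended pulse width.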